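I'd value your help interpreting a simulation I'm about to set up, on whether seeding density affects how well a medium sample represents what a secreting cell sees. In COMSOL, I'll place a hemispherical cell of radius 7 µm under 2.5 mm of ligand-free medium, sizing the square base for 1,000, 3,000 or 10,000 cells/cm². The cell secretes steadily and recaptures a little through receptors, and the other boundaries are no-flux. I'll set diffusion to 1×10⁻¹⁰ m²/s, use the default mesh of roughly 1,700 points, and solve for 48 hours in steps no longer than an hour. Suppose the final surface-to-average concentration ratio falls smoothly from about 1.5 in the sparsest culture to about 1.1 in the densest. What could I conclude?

My first concern is the mesh. Default settings suit objects with broadly similar dimensions, whereas this is a 7 µm cell in a 2,500 µm column, with a steep gradient close to its surface. Meshers refine around curved boundaries, but I can check whether that suffices by estimating the answer independently.

Ignoring the slight recapture, a secretion rate Q gives a mean concentration Qt/(AH), where A is the base area and H the depth. The local excess at a hemisphere of radius a is about Q/(2πDa). At 48 hours, that is roughly 0.33, 0.11 and 0.03 of the mean at the three densities. The vertical gradient adds H²/(3Dt), about 0.12, regardless of density. I therefore expect ratios of roughly 1.45, 1.23 and 1.15, close to the supposed results. Erasing the trend would take a mesh error comparable to the whole local excess, which this agreement rules out. One refinement would settle the second decimal place.

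I also wonder how far the endpoint generalises. The gradients have settled by 48 hours, but the mean keeps rising, so the fractional excess falls roughly as 1/t and would be about twice as large at 24 hours. Convection in a real dish would reduce it, especially the vertical part.

I would conclude that, in still medium at 48 hours, a mixed sample represents the cell's exposure better at higher density. The cell sees about 50% more than the sample indicates at 1,000 cells/cm², and about 10–15% more at 10,000, mainly because neighbours raise the shared background relative to each cell's own local cloud.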